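Anyone trimming a regulatory RNA would assume that once activity falls, further cuts are pointless. Yet deeper cuts can restore it, possibly because they clear away a scrap of dispensable structure that was mispairing with the working core.

Likewise, an RNA shortened for structural work can misfold at intermediate lengths and fold properly when shorter still, probably because strands from severed helices find wrong partners. In both cases, leftovers hide what the core can do.

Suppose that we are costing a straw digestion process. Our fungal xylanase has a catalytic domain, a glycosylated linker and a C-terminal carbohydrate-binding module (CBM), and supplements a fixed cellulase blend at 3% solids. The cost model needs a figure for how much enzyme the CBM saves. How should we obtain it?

That figure requires a shortened molecule, whose weakness could come from what stays as well as what goes. Here the catalytic domain is the core and the linker is the potential scrap. If it hinders digestion, deleting only the CBM overstates the saving.

A leftover glycosylated linker can indeed make an enzyme worse on biomass than its bare domain. Laboratories' results are mixed, so check by making both truncations in the same host as the full-length enzyme. End the shorter a few residues beyond the last catalytic helix, since tighter cuts may cost stability. Titrate all three over a hundredfold molar range and find the doses giving equal glucose release. Enter the bare-domain dose divided by the full-length dose in the model, as the net benefit of CBM plus linker.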